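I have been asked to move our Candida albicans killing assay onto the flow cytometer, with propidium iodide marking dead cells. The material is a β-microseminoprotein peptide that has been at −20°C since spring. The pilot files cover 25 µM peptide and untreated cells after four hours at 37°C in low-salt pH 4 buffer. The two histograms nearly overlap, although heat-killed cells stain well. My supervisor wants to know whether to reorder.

Writing "inactive, reorder" now could condemn perfectly usable peptide. Heat-killed cells only tell me that the stain works. This peptide can lose activity in storage, probably by binding trace calcium, and it would carry that calcium into our acidic buffer. A cytometer would miss the hidden activity just as plates would.

I will premix peptide with EDTA to give 25 µM of each in the assay. Alongside it I will run EDTA alone, peptide alone, buffer alone and known active peptide with EDTA, all replicated at matched volume and pH. The EDTA-only sample matters because the chelator can itself harm yeast.

From absolute counts of dye-negative cells, recoverable killing is 100 × (1 − count with peptide and EDTA / count with EDTA alone). I will plate a few samples to confirm that staining tracks death.

If the mixture approaches fresh peptide of the same sequence, we keep the stock and label it as needing EDTA. Otherwise I will try 50 µM EDTA with its own control. Only repeated failure, with working controls, justifies reordering.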